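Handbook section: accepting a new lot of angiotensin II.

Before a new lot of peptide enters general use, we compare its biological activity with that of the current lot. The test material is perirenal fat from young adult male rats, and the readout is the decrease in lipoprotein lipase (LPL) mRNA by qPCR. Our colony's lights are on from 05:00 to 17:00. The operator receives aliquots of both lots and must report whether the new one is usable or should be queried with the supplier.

1. **Schedule euthanasia for 11:00, six hours after lights-on.** Good peptide can look inactive on fat obtained at lights-on or in the middle of the night, however well the rat has fed. Sensitivity appears to depend on phospholipase C β4 (PLCβ4), which is abundant in the second half of the light period. Avoid 07:00 or 08:00, which are unvalidated and close to an insensitive time. Recalculate if the lighting changes.

2. **Mark the cages "Do not fast."** Supply food and water through transfer and holding. An overnight fast lowers PLCβ4 and can spoil a correctly timed test.

3. **Dissect without delay and enter the time on the lot record.** Queue extra donors just after 11:00, so that delays carry them further into the likely responsive period. Freeze a sample from each for troubleshooting.

4. **Divide each donor's perirenal fat among vehicle, current lot, new lot and a pathway control.** This makes each rat its own comparator. Never top up with inguinal fat, where the hormone increases LPL.

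5. **Treat for 18 hours after a fixed preincubation.** It is unknown how long tissue retains its state at collection. Use both lots at 1 µM, which checks only activity far above blood concentrations. For the control, use 10-100 nM phorbol myristate acetate, which does not need PLCβ4.

6. **Calculate each donor's response.** ΔCt is LPL Ct less reference Ct, ΔΔCt is treated ΔCt less vehicle ΔCt, and the fraction remaining is 2^(−ΔΔCt).

7. **Judge the new lot only when the current lot works.** If both fail while the pathway control lowers LPL, examine the recorded hour, food access and PLCβ4 protein before blaming the peptide.

8. **Validate the schedule on first use.** The recommended hour has modest support and may not be optimal. Compare ΔΔCt from 05:00 and 11:00 collections, and set donor numbers from its variability. Revalidate for females, other depots or other species.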